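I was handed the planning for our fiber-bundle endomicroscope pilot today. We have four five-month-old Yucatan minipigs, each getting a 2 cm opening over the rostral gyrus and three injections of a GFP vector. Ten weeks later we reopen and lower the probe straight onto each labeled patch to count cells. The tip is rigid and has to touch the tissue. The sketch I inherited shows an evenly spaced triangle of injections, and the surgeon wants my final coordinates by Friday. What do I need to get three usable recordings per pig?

I should move all three injections into the medial half of the opening, spaced front to back, clear of the sagittal sinus and its veins, with room for the probe. These skulls will remodel over ten weeks, burying lateral cortex while medial cortex stays exposed, so the triangle's outer corner could become unreachable. If a patch is missing, I'll follow my vessel photographs to the lateral rim and have the bone cut back before blaming the vector. No safe margin is established, so I'll measure site-to-rim distances at both operations.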